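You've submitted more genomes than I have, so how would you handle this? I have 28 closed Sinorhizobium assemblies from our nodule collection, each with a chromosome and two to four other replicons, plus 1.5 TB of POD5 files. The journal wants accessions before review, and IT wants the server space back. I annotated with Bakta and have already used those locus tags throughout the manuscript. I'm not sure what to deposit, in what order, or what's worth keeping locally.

I'd deposit the annotated assemblies in GenBank and the basecalled reads in SRA, under one BioProject. Register that and 28 BioSamples today, requesting a locus tag prefix for each strain. Then submit the genomes, since they take longest, and upload the FASTQs while you wait. Keep each strain's replicons together, marking circularity and naming the plasmids, including the megaplasmids. You can hold release, and it's worth asking whether the journal accepts the BioProject accession for review.

The catch is your locus tags, because Bakta's automatic prefixes aren't registered. Rerun the same Bakta and database versions with --compliant and --locus-tag set to each registered prefix, then validate with table2asn. Match old and new tags by coordinates and update the manuscript once the annotation is accepted. Requesting PGAP annotation is easier if you cite only a few genes, though some gene calls will change.

You needn't deposit the POD5s, but they are your only route to fresh basecalling or methylation calls. I'd move them to institutional cold storage or two external drives, verifying checksums before clearing the server. That can happen now.

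Keep the FASTQs, final assemblies, Bakta output, tag mapping, any methylation BAMs and software versions locally. Store the barcode sheet with the POD5s, as they are little use without it.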